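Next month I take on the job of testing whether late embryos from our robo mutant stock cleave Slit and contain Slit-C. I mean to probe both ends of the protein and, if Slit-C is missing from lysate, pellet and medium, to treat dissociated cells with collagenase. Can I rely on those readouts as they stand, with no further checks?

For cleavage, yes. A Slit-N band settles it, even in the kind of extract that rarely shows Slit-C. Success with Slit-C differs by lab, so I will inspect our own blots near 40 and 80 kDa, verifying the larger band by its near loss in amontillado mutants.

The digest does need a check. It brings out a 40 kDa band in certain preparations, possibly by freeing Slit-C from matrix, but the enzyme or a contaminant could be making that band from intact Slit.

If I need it, I will give about 75 embryos six loose-pestle Dounce strokes in 500 µL of M3, then pellet the cells and wash them in PBS. They get 20 minutes at room temperature in 20 µL of PBS plus 2 µL of 10 mg/mL type VII collagenase. I will spin for seven minutes at 4,000 × g and blot the supernatant beside an untreated sample.

Alongside, I will incubate soluble full-length Slit with and without enzyme. I will count the digest band as Slit-C only if collagenase fails to generate it there.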